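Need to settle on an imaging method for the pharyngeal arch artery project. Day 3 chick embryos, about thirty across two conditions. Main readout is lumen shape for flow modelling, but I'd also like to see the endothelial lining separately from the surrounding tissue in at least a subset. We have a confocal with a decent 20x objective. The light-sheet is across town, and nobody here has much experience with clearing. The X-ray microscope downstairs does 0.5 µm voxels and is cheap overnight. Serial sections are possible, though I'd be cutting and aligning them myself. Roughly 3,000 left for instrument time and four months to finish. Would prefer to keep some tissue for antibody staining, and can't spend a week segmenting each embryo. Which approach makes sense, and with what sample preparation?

I'd use the X-ray microscope for lumen geometry, provided a pilot shows the shape is preserved, and confocal on cryosections for the endothelium, which X-ray stains won't reliably distinguish from adjoining mesenchyme even at 0.5 µm.

1. Stage match the embryos, rinse out blood and fix overnight in cold 4% paraformaldehyde. Gentle perfusion helps keep the arches open.
2. Reserve three or four per condition for antibodies, since X-ray stains can impair labelling.
3. Take the rest gradually into 70% ethanol and stain in 0.3% phosphotungstic acid for one to two days.
4. Mount them immersed in sealed pipette tips and scan at about 40 to 60 kV with 2 µm voxels, checking that all the arches fit. If you try 0.5 µm for the lining, embed in cocoa butter for support, in a straw wrapped in reflective Mylar, which may reduce blurring from radiant heat.
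5. Segment by seeded region growing in 3D Slicer, aiming for a few hours each.
6. Label 20 to 30 µm sections of the reserved embryos with a nuclear stain and an endothelial marker validated in chick. QH1 is quail specific. Fluorescent Lens culinaris lectin injected before fixation is a good alternative.

Pilot three spare embryos through to a flow mesh in the first fortnight, measuring vessels live and after staining, because this preparation can shrink or collapse lumens and resistance scales with the inverse fourth power of diameter. Allow about 2,000 for scans and 1,000 for confocal and repeats.

If lumens distort, try a Microfil cast or take the geometry from cleared embryos by confocal before X-ray staining. Otherwise, clearing and light-sheet are only worth learning if you need the endothelium in 3D throughout.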